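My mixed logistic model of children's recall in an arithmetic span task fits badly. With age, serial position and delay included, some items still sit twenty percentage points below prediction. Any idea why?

My best bet is that the badly fitting items are answers to your longer, multi-step sums. Children tend to recall these worse even at the same position and delay, possibly because intermediate results compete with the total, and none of your predictors captures that.

The quickest check is to add the length of each item's own sum to the model. Watch the delay coefficient too. With a fixed mix of lengths per list, the easier short-sum answers wait longest, which can hide forgetting.

Then tabulate the wrong responses for your ten worst items. If they match other numbers in the calculation, add the number of competing values or their closeness to the target. If they are totals from other positions, add similarity between totals, including repeats, since the second occurrence of a repeated item is often missed.

Next, check whether children solved those sums correctly. A child who gets 13 for 7+5 and later recalls 13 has remembered perfectly, so score against their own answer. If the errors are mainly omissions, look at the totals themselves. Two-digit numbers take longer to say and rehearse, so try syllable count as a predictor. Also make sure delay is the actual time from producing each answer to recalling it, since a slow sum penalises everything already being held.

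If no pattern emerges, include random intercepts for item and list as well as child, then simulate from the model to see how often gaps this large arise. With only 20 observations per item, the standard error can reach 11 percentage points, so a few twenty-point misses would be expected.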